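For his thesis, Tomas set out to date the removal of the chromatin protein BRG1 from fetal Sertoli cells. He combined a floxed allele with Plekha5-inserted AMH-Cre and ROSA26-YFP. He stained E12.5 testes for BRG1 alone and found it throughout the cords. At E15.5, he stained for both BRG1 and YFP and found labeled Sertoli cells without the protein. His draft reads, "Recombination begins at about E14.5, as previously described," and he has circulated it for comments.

That sentence could put recombination two or more days too late. This driver can activate the reporter in essentially all Sertoli cells by E12.5, with the target protein disappearing about a day afterward. BRG1 staining at E12.5 cannot show that the gene is intact, because existing RNA and protein outlast excision. The published date is likewise only an upper bound on onset. Tomas should proceed as follows.

1. Stain the spare E12.5 sections for YFP. If labeling is complete, onset can only be documented with younger embryos.
2. Collect E11.5, sexing by PCR because cords have not formed. Add E13.5, and E14.5 to confirm loss or catch a more stable protein. Include Cre-positive reporter embryos with wild-type target alleles to see labeling without knockout effects.
3. Identify Sertoli cells with GATA4 or WT1 together with cord position, checking that the marker persists in mutants. AMH and SOX9 can fade after a knockout. Exclude the PAX8-positive rete testis, where the driver is inactive.
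4. For each embryo, divide YFP-positive Sertoli cells by all Sertoli cells. Separately, divide YFP-positive cells lacking BRG1 by all YFP-positive cells. Use BRG1 in neighboring interstitial cells as the staining control.
5. Confirm target excision by PCR on sorted fetal YFP-positive cells. Newborn tissue could mislead, because recombined cells may have died by then.
6. Report recombination and protein loss as separate intervals between sampled stages. If the earliest stage is fully labeled, say that recombination occurred by that stage.

The evidence for the early timing is thin, and other labs' results are mixed. E11.5 is not an established negative, and the lag may change with the allele, protein stability and background, so his own series must settle both. For now, he can write only that the reporter was active and BRG1 was absent by E15.5.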